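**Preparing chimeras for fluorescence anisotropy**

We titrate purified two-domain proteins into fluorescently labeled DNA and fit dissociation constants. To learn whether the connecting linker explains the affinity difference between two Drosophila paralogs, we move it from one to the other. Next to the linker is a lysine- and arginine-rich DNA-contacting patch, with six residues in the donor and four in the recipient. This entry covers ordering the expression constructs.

1. **Align the whole patches, placing two gap positions inside the recipient's.** Otherwise, two donor charges can pass as linker and may shift affinity.
2. **Cut immediately before each patch, accepting any length change.** This moves the linker alone.
3. **Confirm that the assembled patch has only the recipient's four residues.** Total protein length cannot reveal an extension.
4. **Titrate versions with and without doubtful residues beside wild type.** Evidence for boundary effects is limited and comes from cells, so credit the linker only with shifts that the versions share.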